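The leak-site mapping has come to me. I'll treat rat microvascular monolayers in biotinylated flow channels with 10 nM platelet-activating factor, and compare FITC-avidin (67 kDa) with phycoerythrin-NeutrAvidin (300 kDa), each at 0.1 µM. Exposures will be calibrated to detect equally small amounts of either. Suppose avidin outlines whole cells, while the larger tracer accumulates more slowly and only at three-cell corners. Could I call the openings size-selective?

Unequal brightness could fake a restricted pattern, but the matched detection limits take care of that. I'm also attributing a difference between probes to their size, which requires that they tackle the same barrier. One that bypasses it can break the ranking entirely. Polymer-coated streptavidin quantum dots appear to do so through cell bodies, reaching roughly four times avidin's apparent permeability at rest.

Does that apply to my pair? Both are proteins, and in these cells, with this stimulus, both pass at junctions. The lines and corner spots I'm supposing are themselves junctional patterns. These are the conditions in which comparing by size works.

I could draw the ordinary conclusion: stimulated borders admit the smaller protein, while openings that readily pass the larger one are confined to three-cell junctions. I'll run it as planned and report both slopes with the maps.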